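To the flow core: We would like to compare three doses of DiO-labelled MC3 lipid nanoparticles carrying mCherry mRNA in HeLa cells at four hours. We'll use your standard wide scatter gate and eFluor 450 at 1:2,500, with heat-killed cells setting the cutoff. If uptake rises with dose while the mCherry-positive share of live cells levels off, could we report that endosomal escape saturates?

Thanks for the details. Your viability cutoff is established on one kind of injury and applied to another. A test that recognises thoroughly killed cells may overlook subtler damage, and if that damage grows with dose, more and more incapable cells get counted as capable. Here they would flatten the mCherry curve while DiO kept climbing, giving you apparent saturation.

Within four hours, MC3 particles can leave HeLa cells with reduced forward scatter, almost normal particle signal and hardly any reporter. About half of these pass eFluor 450 as you use it. Different membrane penetration may explain why propidium iodide (PI) and Annexin V pick up practically all of them.

At each dose, please bring extra unfixed wells given unlabelled particles with non-fluorescent cargo, since PI overlaps mCherry. We'll stain with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 20 minutes in the dark, dilute, and run without washing. We'll also back-gate your DiO-positive, mCherry-negative events to see whether they occupy the stain-positive scatter region. Report that population separately, and consider saturation only if the plateau persists in the healthy main population.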